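Six hours after dynamin is inhibited in a fly larva's gut, the cells are crowded with fat droplets, because this trafficking protein is needed for lipid export. By the next day most have gone, possibly because uptake also breaks down. A dissection at that point conceals the blockage.

Silenced yeast DNA offers a second example. It resists a newly induced polymerase very effectively for the first hours, but leaks under continuous exposure, perhaps as rare escapes accumulate. The late culture gives little hint of the initial protection. In each system, the result depends on time since the trigger, and a convenient delay shrinks it.

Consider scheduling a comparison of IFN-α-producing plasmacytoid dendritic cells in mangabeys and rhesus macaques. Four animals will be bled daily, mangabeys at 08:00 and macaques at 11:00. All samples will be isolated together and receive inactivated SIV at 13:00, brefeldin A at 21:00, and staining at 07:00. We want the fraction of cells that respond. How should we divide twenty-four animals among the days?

The daily timetable must be settled first, since its errors will recur in every batch. Virus starts the clock, as dynamin inhibition or polymerase induction did, and secretion removes the evidence until 21:00. Cells that finish during the afternoon will go uncounted, making the briefer response look smaller than it is.

It is a particular fact of this system that both species are strongly induced by two hours and that mangabeys subside first. Because brefeldin A retains subsequent output, the remedy is an earlier block, with no need for an earlier harvest. Mangabey blood also reportedly loses responsiveness within hours, so it should not wait for the other samples.

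Bleed two animals of each species together at 11:00 on each of six days, and isolate immediately. Stimulate at 13:00, add 10 µg/mL brefeldin A at 15:00, and harvest at 07:00.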